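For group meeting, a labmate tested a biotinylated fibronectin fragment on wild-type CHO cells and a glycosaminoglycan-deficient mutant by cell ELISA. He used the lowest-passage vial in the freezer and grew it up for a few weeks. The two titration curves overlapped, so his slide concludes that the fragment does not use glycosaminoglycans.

Overlapping curves could also mean that his control has failed. Even low-passage mutants can be overtaken within weeks by cells making heparan sulfate. If their share is f, an ELISA shows just (1 − f) of the real difference. He should stain both lines with 10E4 on the binding day and examine live cells by flow cytometry against secondary-only controls. If the mutant is mixed, he should subclone at 0.5–1 cell per well and compare verified negative and positive clones. Without that cell-by-cell check, the slide's conclusion is unsupported.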